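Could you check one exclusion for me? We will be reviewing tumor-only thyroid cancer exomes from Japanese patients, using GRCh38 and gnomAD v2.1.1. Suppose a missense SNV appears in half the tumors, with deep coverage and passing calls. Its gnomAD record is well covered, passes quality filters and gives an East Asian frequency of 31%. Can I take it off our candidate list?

Most people would apply the 5% cutoff and exclude it, and here that is right. An older gnomAD annotation causes trouble in GRCh38 tumor-only exomes when it misses a common allele, which then survives filtering and resembles a recurrent mutation. Your SNV already has a sound record at about six times the cutoff in the relevant ancestry. Gaps elsewhere in the database do not weaken that evidence, so this decision needs no reannotation. Mark it as a common polymorphism and take it off the list.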